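Dear colleague,

The inhibitory cascade model is meant to predict a mammal's third molar from the two in front of it. To test it, you must decide what size means. The same teeth can beat the prediction in length and miss it in area, because width follows its own trend along the jaw.

Neuroscientists face something similar when matching layers of an artificial network to auditory brain regions. New listeners give much the same winning layer, but a metric that reweights the network's features can pick a different one from a metric that doesn't. In both fields, an early decision shapes the answer and never appears in its error bar.

That brings me to your project.

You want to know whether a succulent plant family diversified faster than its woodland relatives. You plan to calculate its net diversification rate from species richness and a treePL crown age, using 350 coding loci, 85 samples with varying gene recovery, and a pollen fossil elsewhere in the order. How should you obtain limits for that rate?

Your early decision is how reads become a matrix, and bootstrapping that matrix is like recruiting more listeners under one metric. Processing that treats distant outgroups or patchy samples differently can probably change the crown's relative depth. Since your rate is inversely proportional to age, its limits would inherit the false precision, and an ordinary family might look exceptional.

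Processing alone can outweigh the bootstrap uncertainty of a treePL age without disturbing the backbone. The evidence is limited, so I can't say which way yours will move. Make a nucleotide-based and a codon-aware alignment, and filter each at roughly 15%, 50% and 80% of genes per sample, preserving the taxa that define the crown and fossil nodes. Holding the calibration constant, estimate branch lengths, cross-validate smoothing and date bootstraps for each. Then calculate the rate from every version, and give that sensitivity range as your limits.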